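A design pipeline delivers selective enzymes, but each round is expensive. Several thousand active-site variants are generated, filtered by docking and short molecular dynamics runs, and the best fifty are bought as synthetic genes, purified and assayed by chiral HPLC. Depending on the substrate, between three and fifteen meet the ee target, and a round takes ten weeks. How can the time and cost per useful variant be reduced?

The biggest saving is probably in building and testing, since 70 to 94% of the purified variants miss the target. Check where the ten weeks go, then make these changes in order:

1. Screen lysates or whole cells from 96-well plates and purify only the best five. For an asymmetric synthesis, ee is largely independent of enzyme concentration. Include parent and empty-vector controls, and compare E values for kinetic resolutions.
2. Stop buying whole genes. Assemble short mutated fragments into a fixed backbone by Golden Gate, or use primers for one or two substitutions, and sequence only the variants you will learn from.
3. Shorten the analysis. Check activity first, then run only active variants on a short chiral column or by SFC.
4. Test in two batches. About twenty diverse designs will reveal which positions matter, and recombining the best should raise the next batch's hit rate.
5. Use past rounds, including failures, to test the filters for each substrate. Drop scores that predict nothing, and add a stability filter if many designs were insoluble. If the poor substrates have bulky or conjugating groups on the reacting atoms, counting reactive poses may miss clashes and orbital alignment in the transition state, which longer simulations won't fix. There, consider comparing the competing transition states in a large DFT cluster model for a few finalists, checking known variants first.

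Start by rerunning one previous set as lysates. If that recovers the known winners, adopt the first two changes, for which four to five weeks per round is a reasonable goal. For substrates where predictions remain poor, a small combinatorial library at the designed positions may be better value than individual designs.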